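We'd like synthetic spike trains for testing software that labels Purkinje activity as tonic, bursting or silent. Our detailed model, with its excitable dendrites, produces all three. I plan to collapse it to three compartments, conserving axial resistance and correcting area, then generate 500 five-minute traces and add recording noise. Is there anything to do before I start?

Look at what the collapse does to length. It moves the dendritic spike generator toward the somatic one, which area scaling cannot undo, and models that rely on keeping the two apart can lose a kind of firing altogether.

Expect yours to give only bursts and silence, probably because the soma now triggers dendritic calcium spikes without delay. Your software could score well without ever meeting a tonic stretch.

Put the distance back with one long, thin compartment bearing the dendrites' channels, between the soma and a three-cylinder dendrite. Simply increasing dendritic load won't work. One hand-tuned model suggests starting near 400 µm long and 3 µm wide, but fit it at your own axial resistivity, rescaling for area each time. Extend it if bursting begins at once, and search both ways if bursting stops. Generate the traces when all three states match the detailed model.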